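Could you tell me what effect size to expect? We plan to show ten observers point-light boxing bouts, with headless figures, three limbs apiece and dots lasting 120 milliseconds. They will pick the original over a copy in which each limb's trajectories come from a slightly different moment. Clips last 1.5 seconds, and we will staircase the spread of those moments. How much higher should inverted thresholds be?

Look at what your copy leaves undisturbed: you rearrange the parts, but each part remains valid. If valid parts are enough to make something look like a member of its category, then making the category harder to see affects original and copy together, and need not make them harder to separate.

Your boxers keep natural arms and legs, so both versions probably look human. That explanation is tentative, but the outcome for this kind of display is known. Expect an inverted-to-upright ratio near one, even from observers who see the boxing perfectly well. It would be easy to misread that as an absence of biological motion processing.

For a ratio near two, put the joints of each limb out of step with one another. Keep drawing three offsets, but give all three to every limb, one per joint, in a fresh random order each time. Upright observers then need only about half as much scrambling, and inversion removes the advantage. Retain your present version as the matched control, expecting similar inverted thresholds from both.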